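When comparing intact and gonadectomized mice by widefield calcium imaging of arcuate kisspeptin neurons in acute slices, it is natural to expect one illumination setting to suit both groups. In Kiss1-cre × ROSA26-CAG-GCaMP6f mice, after all, a constitutive promoter drives the indicator.

Instead, resting GCaMP6f fluorescence is severalfold higher after gonadectomy in both sexes, with no increase in baseline event frequency and no evident increase in GCaMP6f protein by western blot. Expect gonadectomized tissue to reach a similar baseline brightness at about a third of the illumination setting, or much less. It also responds more strongly to the neurokinin-3 receptor agonist senktide at 100 nM, with more frequent fast events and a larger rise in event amplitude. Settings suited to intact tissue may saturate the camera during these responses, although that is less certain than the brightness difference.

Higher calcium between events is a possible explanation, but it isn't established, and a blot of bulk tissue could miss a modest rise in indicator per cell. Don't conclude that resting calcium is higher without a calibrated ratiometric or lifetime measurement.

The difference holds in adults of this cross 5–19 days after surgery, relative to sham-operated males and diestrous females. Whether it extends to other intervals, cycle stages, steroid replacement, other cell types or indicators, viral expression, or multiphoton or in vivo imaging isn't established, so don't assume equal brightness there either.

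Whatever the cause, set up the comparison as follows.

1. Pilot slices from two or three mice per group at one illumination, exposure and gain that doesn't saturate at rest. Compare background-subtracted, event-free fluorescence, then apply your strongest stimulus and look for clipped pixels.
2. If no single setting suits both groups, hold exposure and gain constant and adjust illumination per slice to match baseline histograms. Keeping the 90th percentile of baseline pixel intensity below 20,000 of 65,535, about 30% of the camera's range, works for senktide recordings.
3. Record the delivered power and compare bleaching, because matched baselines mean unequal light exposure between groups. If resting brightness is an outcome, also image every slice at one common, nonsaturating setting.
4. Express events as ΔF/F0 = (F − F0)/F0, where F0 is resting fluorescence. Don't assume this removes bias between groups, since any difference in resting calcium would also affect the ratio.

Keep a single illumination setting only if stimulated gonadectomized tissue stays below saturation while intact tissue stays well above noise.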